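How far can I trust a label away from where it was tested? I've been reading about Wfs1-Cre, a mouse genetic driver used to put tau into neurons serving one hippocampal region. Inject slightly deeper and tau spreads toward another, possibly because a different cell type there shares the marker.

Chromatin work has a similar trap. Proteins recovered better with an enhancer-associated histone mark than with a promoter mark are called enhancer-bound. Yet repressed promoter regions carry low levels of both, and some of their proteins get misfiled. Both rules seem to admit unintended members.

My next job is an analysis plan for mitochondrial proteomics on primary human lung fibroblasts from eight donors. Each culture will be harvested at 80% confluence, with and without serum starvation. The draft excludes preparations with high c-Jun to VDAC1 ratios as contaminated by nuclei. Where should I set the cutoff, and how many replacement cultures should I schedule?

This exclusion rule also rests on one identifier, and will sweep in whatever shares it. Mitochondrial c-Jun would be my version of the deeper neurons or the repressed promoters. I could discard clean samples, schedule needless repeats, and select against donors whose mitochondria simply hold more of it.

Both c-Jun and Jun-D occur in HepG2 mitochondria, and binding to mitochondrial DNA extends to primary fibroblasts. I don't know the amount in ours, so no c-Jun cutoff is defensible.

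I'll base exclusions on histone H3 instead, loading 15–20 µg per fraction beside a strongly positive nuclear lane. Passing will require enriched VDAC1, faint tubulin and at most a trace of H3 on long exposure. I'll schedule replacements from the failure rate of a pilot scored that way.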